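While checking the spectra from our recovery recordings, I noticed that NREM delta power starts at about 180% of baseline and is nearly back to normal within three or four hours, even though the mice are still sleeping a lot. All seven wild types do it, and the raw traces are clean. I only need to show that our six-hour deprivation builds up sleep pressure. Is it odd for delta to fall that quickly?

No, that's just what wild-type mice should do. A peak of around 180% is typical after six hours of deprivation, and most of the excess normally disappears within the first few hours of recovery sleep. Delta power reflects sleep intensity and falls quickly once NREM sleep gets going, whereas lost sleep time is made up more slowly, often into the dark period. It may even dip below baseline later, which is also normal.

With the same response in all seven mice and clean traces, you already have the standard evidence that your deprivation builds sleep pressure. I'd present it like this:

- Plot NREM delta power (0.5 to 4 Hz, or your usual band) in hourly bins for baseline and recovery, using only artefact-free NREM epochs. Where sleep is sparse, bins containing equal numbers of NREM epochs are steadier.
- Normalise each mouse to its own baseline. A common reference is mean NREM delta over the last four hours of the baseline light period, when it is lowest and most stable. State which reference you used, since it changes the percentage.
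- Make your main comparison the first hour of recovery sleep against the same clock time at baseline, because delta also declines across a normal light period. A paired test on the seven mice is enough. Show the individual points and the mean difference with its confidence interval.
- Report how much of the deprivation the mice spent awake, ideally over 90 to 95%, if you recorded through it. NREM time and bout length during recovery make good supporting measures.

Avoid averaging delta over the whole recovery period for your main result, as that dilutes the early peak. It also helps to time the first bin from each mouse's sleep onset, since some stay awake for a while after handling ends.

You don't need more animals or another experiment for this claim, so go ahead and make the figure.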